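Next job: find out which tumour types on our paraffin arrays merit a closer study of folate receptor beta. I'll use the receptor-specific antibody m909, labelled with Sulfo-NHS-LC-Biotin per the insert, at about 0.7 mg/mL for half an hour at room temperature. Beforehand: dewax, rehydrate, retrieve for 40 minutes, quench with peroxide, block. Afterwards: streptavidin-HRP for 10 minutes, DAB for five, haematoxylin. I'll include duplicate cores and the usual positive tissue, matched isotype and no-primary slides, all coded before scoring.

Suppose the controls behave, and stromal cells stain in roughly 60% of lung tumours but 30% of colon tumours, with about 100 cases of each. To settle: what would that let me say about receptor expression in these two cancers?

The comparison depends on the labelled m909 still recognising receptor beta. Could biotinylation have changed that? The reagent attaches small groups to a few lysines, and when it causes trouble, this is usually weaker binding or general stickiness from over-labelling. Lost binding would show up in the positive tissue, and stickiness would tend to give diffuse background across cell types. Acquiring a new specificity for receptor alpha is very unlikely, and alpha sits mainly on epithelial and carcinoma cells, so it would be a poor explanation for stromal staining. With the controls behaving and the same conjugate on both cancers, the label is no reason to doubt the result.

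The gap is 30 percentage points. With about 100 cases each, its 95% confidence interval is roughly 17 to 43 points, well beyond sampling noise. Duplicate cores reduce the chance of missing patchy staining, and coding protects the scoring. The measurement is the proportion of cases with detectable staining, rather than the amount of receptor per cell. The positive cells are probably macrophages, which co-staining for CD68 or CD163 could establish in the follow-up.

I could therefore say that folate receptor beta is expressed in the stroma of both cancers, and is detectable about twice as often in lung as in colon tumours on these arrays. Lung gets priority for closer study, while colon has a substantial positive minority.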